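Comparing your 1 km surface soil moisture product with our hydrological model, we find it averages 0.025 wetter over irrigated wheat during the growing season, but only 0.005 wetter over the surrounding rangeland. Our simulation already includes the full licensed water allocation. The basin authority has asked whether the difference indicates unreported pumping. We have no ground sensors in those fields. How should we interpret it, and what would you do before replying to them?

The difference alone is not evidence of unreported pumping. Taking rangeland as the background bias leaves about 0.02 m³/m³, assuming volumetric units. Satellite retrievals typically have errors of around 0.04 to 0.06, and although averaging reduces noise, it does not remove crop-specific bias. I would consider these explanations, in this order:

1. The retrieval may respond differently to wheat. Canopy water and tillage roughness affect the signal in ways rangeland cannot control for. Repeat the comparison over rainfed wheat on similar soils, and subtract any offset you find there. A gap that follows greenness also points this way.

2. The model may apply water on the wrong schedule, dry too quickly or represent a different depth. If it spreads the allocation continuously while farmers water in pulses, modeled soil can be drier on average, possibly by as much as your gap, even with the right total. The product also senses roughly the top 5 cm at most. Match the depth and overpass times, then rerun with actual or plausible watering days, hours and soil properties. A gap persisting outside the irrigation season suggests soil or retrieval bias.

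3. More water may really be applied. This gains weight if the excess survives realistic scheduling and is confined to irrigated fields, grows in dry spells, or includes wetting after the allocation should have run out. Even then, it could come from traded, carried-over or surface water.

Start with the rainfed comparison, then run the model with 25 and 50% more irrigation. The schedule effect may not hold for every model or soil, so check it by also comparing continuous and pulsed runs at the licensed total. If changing the schedule shifts surface moisture as much as adding water does, the comparison cannot constrain volume until you know when farmers irrigate.

For an independent check, compare seasonal thermal satellite ET with rainfall plus allocation plus soil water depletion. ET clearly exceeding that supply would justify examining meters, pump electricity and groundwater levels. If it remains unresolved, instrument a few fields next season.

Meanwhile, you could tell the authority: “The product shows slightly wetter soil over irrigated wheat than our simulation. The difference is within plausible measurement and model bias, including assumptions about irrigation timing, and neither establishes nor excludes use above the allocation. Attribution would require independent abstraction records.”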